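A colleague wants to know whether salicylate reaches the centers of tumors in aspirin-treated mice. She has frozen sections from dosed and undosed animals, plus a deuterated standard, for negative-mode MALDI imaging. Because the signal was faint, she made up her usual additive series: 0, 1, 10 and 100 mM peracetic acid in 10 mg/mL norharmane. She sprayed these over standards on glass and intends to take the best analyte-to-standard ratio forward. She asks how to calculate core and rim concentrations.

Those concentrations depend on detecting salicylate in the core, and her series skips the additive level most likely to help. Near 5 mM, peracetic acid can roughly double the signal. At 1 mM it does little, and by 10 mM it is worse than plain matrix, although the norharmane is still in large molar excess. She could discard the additive and then mistake poor sensitivity for poor penetration. I would redo the preparation first.

1. Dry equal droplets of 1 mM salicylate on undosed tumor sections, in triplicate for each condition. Crystals grow differently on glass.
2. Prepare 0, 2, 3.5, 5 and 7 mM peracetic acid in 10 mg/mL norharmane, using 70% acetonitrile with 0.1% trifluoroacetic acid.
3. Spray 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.
4. Calculate gain as mean droplet intensity at m/z 137.02 divided by that with plain matrix. Her proposed ratio would cancel any enhancement shared with the deuterated standard. Compare background at m/z 154.97 and 248.96 too.
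5. Examine the coated tissue under polarized light. Good signal accompanies small, uniform crystals, whereas excess additive makes them large and uneven. Accept a fine coating whose gain exceeds replicate scatter, taking the lower concentration in a tie.
6. On dosed tissue, check for delocalization and confirm the 137.02 to 93.03 fragmentation. Undosed tissue should be blank. More 93.03 in ordinary spectra would suggest degradation.
7. Now spray the deuterated standard with the chosen matrix, calibrate the intensity ratio against known amounts on tumor tissue, and read core and rim values from that curve.

Support for 5 mM is limited to one laboratory's recipe, and the exact peak is unknown, so her own closely spaced series should decide.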